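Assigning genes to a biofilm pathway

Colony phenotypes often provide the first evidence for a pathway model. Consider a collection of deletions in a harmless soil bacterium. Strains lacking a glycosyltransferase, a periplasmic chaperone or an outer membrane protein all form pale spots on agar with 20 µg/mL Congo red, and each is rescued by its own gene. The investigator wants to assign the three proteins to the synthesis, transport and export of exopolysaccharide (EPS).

Such phenotypes are the product of days of growth in contact with a toxic stain. A strain can end up pale because it makes little EPS or because its weakened envelope leaves it vulnerable to Congo red. Complementation reverses both conditions. Grouping genes by color can therefore turn a general envelope maintenance protein into a supposed EPS exporter.

Each assignment needs two further observations. The first is survival. Plate tenfold dilutions in triplicate with and without Congo red, and divide the viable count on dye by the count without it. A plating efficiency well below the parent's reveals sensitivity that a dense spot may conceal.

The second is independent staining. Use separate calcofluor white and trypan blue plates, beginning at 50 and 20 µg/mL respectively. Adjust these for the species so that strains grow alike and an EPS-deficient control remains faint.

A gene stays a pathway candidate when both stains are reduced, whether or not its mutant is also sensitive. Sensitivity with normal staining gives no grounds for including it, though a modest EPS change remains possible. How frequently this confusion occurs is unknown, so each mutant needs its own check.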